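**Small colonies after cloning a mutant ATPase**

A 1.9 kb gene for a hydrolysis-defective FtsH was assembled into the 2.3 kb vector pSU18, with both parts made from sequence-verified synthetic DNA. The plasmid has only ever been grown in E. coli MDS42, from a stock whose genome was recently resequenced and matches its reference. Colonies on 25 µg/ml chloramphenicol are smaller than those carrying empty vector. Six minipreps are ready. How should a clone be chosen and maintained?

Keep your normal selection and check the clones for damage to the insert.

A burdensome gene in this vector family does sometimes call for less chloramphenicol. In hosts carrying the mobile element IS10, routine doses can favour plasmids that have picked it up just ahead of the resistance gene, cat. The backbone gains 1.3 kb while the insert stays intact, and selecting at about 10 µg/ml reduces the risk.

That event needs a source of IS10. MDS42 was engineered to lack insertion sequences, your stock has been verified, and the synthetic DNA has never passed through another strain. There is no element to acquire, so this is no reason to lower the dose.

1. Continue with 25 µg/ml chloramphenicol in plates and broth, with untransformed host as a negative control.
2. Restreak the candidates, including the small ones. Slow growth is plausible for this insert, and an unusually large colony may have inactivated it.
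3. Cut each miniprep with enzymes that release the insert, and run digested empty vector alongside. Expect 2.3 kb and 1.9 kb, and run the gel long enough to separate them.
4. Reject any clone with a shortened or missing insert, or with unexplained bands after complete digestion.
5. Sequence the whole insert, its promoter and both junctions in two or three remaining clones. Confirm the intended substitution and look for frameshifts or stop codons, which a gel cannot show.
6. Freeze a correct clone promptly, save its DNA, and start future cultures from that stock.

If every candidate is damaged, repeat the transformation with less expression of the cloned gene, for example by omitting inducer and adding glucose to reduce lac promoter activity. Otherwise, a clone with the right digest and sequence is ready to use.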